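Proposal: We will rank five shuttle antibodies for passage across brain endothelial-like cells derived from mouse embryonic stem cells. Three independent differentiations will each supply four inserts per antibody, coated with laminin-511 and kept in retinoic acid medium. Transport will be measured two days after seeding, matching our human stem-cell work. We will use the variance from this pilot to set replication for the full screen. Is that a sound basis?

Review: Many reviewers would ask whether inserts are being passed off as biological replicates, but three separate differentiations answer that.

My concern is that the assay day was chosen for different cells. When a slower system is judged on a faster one's timetable, whatever it has yet to do gets recorded as something it cannot do. Drug-treated *Toxoplasma* parasites can be alive yet grow too slowly to clear visible patches in host cells by the usual day, and so are counted as dead.

Here the unfinished task is sealing the monolayer. Antibodies may slip between cells, inflating permeability and blurring differences between shuttles. Your calculation would then describe that leak, and could demand needless replicates or suggest that the screen is hopeless.

For unknown reasons these mouse cells take about a week, going from around 140 Ω·cm² on day 3 to 350–400 on day 7. Please budget for daily medium changes with 10 µM retinoic acid, and replace laminin-511 with collagen IV (80 µg/mL) and fibronectin (20 µg/mL), which more than doubles resistance. The figures come from one line, so let your own plateau fix the date within days 5–10. Estimate variance then, using inserts of at least 300 Ω·cm².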